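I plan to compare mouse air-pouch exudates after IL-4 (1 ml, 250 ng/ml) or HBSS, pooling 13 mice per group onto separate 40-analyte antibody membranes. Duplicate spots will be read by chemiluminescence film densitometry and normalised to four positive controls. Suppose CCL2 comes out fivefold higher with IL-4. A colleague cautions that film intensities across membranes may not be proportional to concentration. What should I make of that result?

I start with how film responds: it darkens little at very low exposure, has a narrow useful range, and then saturates. A control spot close to background could inflate the ratio, while a nearly black IL-4 spot would compress it. Antibody binding need not be linear either. The positive controls correct overall detection differences between membranes, but they cannot straighten those curves, so the colleague has a fair point about the exact number.

Could that produce fivefold from no difference at all? I doubt it. A nonlinear response still puts more protein above less. Equal concentrations would need a large mismatch between membranes that escaped normalisation, and that should shift many other spots of similar intensity too. If the membranes were processed and exposed together, the positive controls are comparable and unsaturated, and both CCL2 spots stand out against largely steady analytes, I would dismiss that explanation.

I also wonder about pooling, since duplicate spots say nothing about variation between mice. For one animal to raise an equally weighted pool of 13 fivefold, it would need about 53 times the control level. That is possible, but I find a shared response more likely, particularly as IL-4 can induce CCL2 in cells such as endothelium and fibroblasts.

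I would take the result as good screening evidence that IL-4 raises CCL2 in the pouch, and report it as an approximately fivefold higher normalised array signal in pooled exudate. The increase is probably real, although the concentration ratio could be smaller or larger. To put a number on it, I would keep an aliquot from each mouse before pooling and run a CCL2 ELISA against a standard curve.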